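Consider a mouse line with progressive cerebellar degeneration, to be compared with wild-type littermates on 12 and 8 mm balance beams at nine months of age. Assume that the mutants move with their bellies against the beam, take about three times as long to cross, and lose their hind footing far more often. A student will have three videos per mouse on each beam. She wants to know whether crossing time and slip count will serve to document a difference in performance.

Both measures will serve. Timing fails when affected mice crawl about as fast as their littermates walk, so that two very different performances receive the same score. This occurs in at least one mildly impaired line, but experience differs among laboratories, and each line should be checked by setting its times beside its videos. Here the mutants take far longer and slip more. Their low posture conceals nothing, and the conventional analysis will capture the difference.

The student should first have the files renamed to hide genotype. She then marks the same central stretch of beam in every video, for instance 70 cm of an 86 cm span, and records the seconds taken and the hindlimb slips within it. Any fall or rescue is tallied separately under a rule chosen beforehand, so that unfinished attempts do not silently disappear.

Next, she reduces the three trials to one mean time and one mean slip count for each animal on each beam. The mouse is the experimental unit. She compares the genotypes with a two-group test suited to the data, such as Welch's test on log-transformed times and a Mann-Whitney test on slips, and corrects for the four comparisons. Her figure should show every animal, and her text should give the size of each difference with its uncertainty. A note of how often each genotype crawled belongs beside these results, since it tells the reader what kind of crossing was timed.

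The measures establish that the mutants perform worse, without establishing the cause. Poor coordination is likely, although fear, motivation or body build could contribute. A specific claim about coordination would call for checks of weight, strength and gait.

For her stated aim of documenting a difference, she should use crossing time and slips as the main outcomes and describe crossing style alongside them.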